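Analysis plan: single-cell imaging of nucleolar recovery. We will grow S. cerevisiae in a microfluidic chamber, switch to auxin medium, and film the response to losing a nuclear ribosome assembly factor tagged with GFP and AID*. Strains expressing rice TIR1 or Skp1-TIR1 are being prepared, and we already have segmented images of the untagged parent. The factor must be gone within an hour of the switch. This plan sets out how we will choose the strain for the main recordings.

Plain TIR1 is our provisional choice. Picking the fusion because tethering should aid ligase assembly, or because it helps in fission yeast, would probably miss the deadline. In budding yeast it tends to preserve the starting level but takes around two hours to clear a nuclear protein. Plain TIR1 takes around twenty minutes, at the cost of roughly a third of the baseline.

1. Both receptors will use one medium-strength promoter, because high expression increases uninduced degradation. The tag will occupy a terminus not needed for function.

2. We will define F as mean nuclear fluorescence after subtracting background, and summarize cells within each independent culture.

3. Before auxin, we will calculate leak = 1 − F(receptor)/F(no receptor). The denominator will come from an identically tagged strain, since tags themselves change brightness.

4. Cells in early log phase will receive 1 mM NAA. We will image every three minutes initially, continue for three hours, and plot F(t)/F(0). Any cytosolic signal will be analysed separately, as it should clear more slowly.

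5. Receptor-free cells will receive the same NAA and illumination, so that dimming is not counted as degradation.

6. We will select the least leaky design that clears within the hour. Normalized curves alone cannot decide this, because they hide baseline loss. If plain TIR1 leaks too much, we will try an N-terminal Cup1-AID* tag, provided that terminus is available, and repeat the measurements.

7. We will compare tagged and untagged cells without auxin for factor abundance and nucleolar appearance, even if growth is normal.

Our expectations rest on sparse reporter evidence with no known mechanism, so our own curves will take precedence. If this work later extends to production cultures, we will also test induction on both sides of the diauxic shift, because premature growth arrest can reduce titre.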